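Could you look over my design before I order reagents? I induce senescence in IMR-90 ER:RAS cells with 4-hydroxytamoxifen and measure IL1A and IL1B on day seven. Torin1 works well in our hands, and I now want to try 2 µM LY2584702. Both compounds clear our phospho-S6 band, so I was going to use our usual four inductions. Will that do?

Four will probably be too few. Expect a much smaller cytokine reduction from LY2584702 than from Torin1, however similar the blots look. Phospho-S6 does not predict this response, and single S6K knockdowns lower cytokines while leaving it nearly intact. Torin1 also blocks 4EBP1 phosphorylation, which may explain its advantage.

Treat your four inductions as a pilot, since the evidence for this weak response comes from one fibroblast model. Divide each between drug and vehicle, refresh every two days, and calculate s, the standard deviation of the paired ΔCt differences.

Provisionally assume a 20% decrease, or 0.32 cycles. For 80% power at two-sided α = 0.025 per gene, budget 9.5(s/0.32)² + 3 pairs. An s of 0.35 would call for 15. If you cannot afford that, aim for a confidence interval that excludes a large decrease.

Keep 25 nM Torin1 as a positive control and add combined S6K1/2 knockdown. Verify that LY2584702 spares phospho-4EBP1 and maintains arrest. With working controls, little or no change is believable, although S6K could still matter.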